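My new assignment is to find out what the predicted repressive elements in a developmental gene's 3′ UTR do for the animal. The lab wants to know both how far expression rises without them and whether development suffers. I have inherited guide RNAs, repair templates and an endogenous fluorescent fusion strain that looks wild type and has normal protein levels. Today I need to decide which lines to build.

I should make every deletion in both the fusion strain and untagged animals, using the first for expression and the second for conclusions about development. A tag can leave enough activity for normal life while weakening the protein so that overexpression never reaches the threshold for a defect. Neither appearance nor abundance excludes this.

That means separate injections, since the tag and edits will be too close to separate by crossing. I will remove the sites precisely, singly and together, and keep both parents.

Fold derepression will be mutant fluorescence divided by tagged parent fluorescence, both background-subtracted and matched for stage and cell type. RT-qPCR will tell me whether mRNA responds similarly in the two backgrounds. After piloting temperatures, I will grade defects in all lines. If derepression is similar but tagged mutants fare better, I will suspect the tag, and measuring a direct target in both parents will test its activity.

I do not know how common such masking is. If a moderate allele behaves alike in both backgrounds, I can use the fusion for phenotyping too.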